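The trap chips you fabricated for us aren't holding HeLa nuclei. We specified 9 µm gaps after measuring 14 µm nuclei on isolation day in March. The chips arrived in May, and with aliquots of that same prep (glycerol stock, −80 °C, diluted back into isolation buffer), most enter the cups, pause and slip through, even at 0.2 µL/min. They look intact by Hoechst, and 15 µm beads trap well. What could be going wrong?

Most likely the nuclei shrank in storage. After freezing in concentrated glycerol, they can stay about a quarter narrower even back in isolation buffer. Yours could look intact but be only 10 to 11 µm, small enough to squeeze through. Measure 50 thawed nuclei in running buffer against March's 14 µm, then run a fresh prep on the same chip.

If fresh ones hold, use those, or size new gaps for the thawed stock. Washing and equilibrating for 30 minutes may not restore size, so remeasure before relying on it. If your assay allows, fixing in 1% formaldehyde for ten minutes will stiffen the stock.

If fresh ones also escape, the gaps are too wide for deformable nuclei. Rigid beads only show they're under 15 µm, so measure those gaps too. Try gravity feed from 1 to 2 cm of water, since a syringe pump builds pressure as traps fill. Failing that, send us the thawed diameters for a redesign, probably with 4 to 5 µm gaps.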